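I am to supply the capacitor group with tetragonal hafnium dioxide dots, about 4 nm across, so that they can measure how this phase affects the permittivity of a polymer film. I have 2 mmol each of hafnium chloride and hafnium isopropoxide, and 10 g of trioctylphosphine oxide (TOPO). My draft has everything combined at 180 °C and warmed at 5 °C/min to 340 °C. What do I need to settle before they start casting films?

Their measurement depends on my delivering the right phase, and my draft won't. In TOPO, that ramp turns these precursors into monoclinic rods, so the films would contain the wrong shape and the wrong crystal form. Adding the same precursors to TOPO already at 340 °C gives near-round dots of about 4 nm. Diffraction points to tetragonal, though it leaves room for cubic and for some monoclinic particles.

So I'll premix the powders in the glovebox and seal them up. I'll degas the TOPO under vacuum at 120 °C for an hour, bring it to 340 °C under argon, and tip the powder in against an argon counterflow with vigorous stirring. The vapors are flammable and corrosive, so I need the hood and a shield. I'll try two hours, taking aliquots, then cool to about 80 °C, wash with acetone and centrifuge.

High-resolution electron imaging can turn these dots monoclinic, so I'll use low-dose images for shape only. I'll release the batch for casting on its powder X-ray pattern, adding Raman spectroscopy because their claim names the tetragonal phase specifically.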